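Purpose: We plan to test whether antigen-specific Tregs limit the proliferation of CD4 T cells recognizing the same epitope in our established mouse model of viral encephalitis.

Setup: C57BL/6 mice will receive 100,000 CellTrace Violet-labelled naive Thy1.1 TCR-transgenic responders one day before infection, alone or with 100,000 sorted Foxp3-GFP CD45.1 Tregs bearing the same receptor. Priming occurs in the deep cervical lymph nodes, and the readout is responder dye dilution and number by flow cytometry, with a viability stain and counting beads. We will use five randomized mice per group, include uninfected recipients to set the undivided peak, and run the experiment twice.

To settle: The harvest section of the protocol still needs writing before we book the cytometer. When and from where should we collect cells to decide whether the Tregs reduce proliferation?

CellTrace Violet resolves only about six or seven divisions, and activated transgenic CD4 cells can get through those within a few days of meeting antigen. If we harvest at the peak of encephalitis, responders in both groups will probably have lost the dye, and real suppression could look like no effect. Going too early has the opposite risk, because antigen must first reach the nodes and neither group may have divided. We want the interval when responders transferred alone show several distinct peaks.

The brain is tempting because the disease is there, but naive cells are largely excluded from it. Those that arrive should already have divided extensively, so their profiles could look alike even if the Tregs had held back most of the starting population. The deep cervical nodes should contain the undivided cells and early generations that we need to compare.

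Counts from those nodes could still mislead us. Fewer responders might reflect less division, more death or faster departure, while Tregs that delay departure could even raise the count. Would the dye profile escape that problem? Probably not, because the cells that leave are those that have divided. If they depart in controls but stay when Tregs are present, the Treg group could show both more responders and greater dilution despite real suppression. We cannot assume that an early day is safe, since departure may begin while the peaks are still resolved, and an index calculated from the node cannot recover missing cells.

We need to follow where the cells accumulate over time. I would book days 3, 4 and 5, with five mice from each group on each day, and collect the deep cervical nodes, spleen and perfused brain separately. Brain counts will be informative even when the dye there is exhausted. We should conclude that Tregs reduce proliferation if the series shows fewer divisions and a shortfall in absolute numbers across sites, without poorer viability. Nodes that keep filling with Tregs while control nodes empty would point to delayed exit, which could occur alongside suppression.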